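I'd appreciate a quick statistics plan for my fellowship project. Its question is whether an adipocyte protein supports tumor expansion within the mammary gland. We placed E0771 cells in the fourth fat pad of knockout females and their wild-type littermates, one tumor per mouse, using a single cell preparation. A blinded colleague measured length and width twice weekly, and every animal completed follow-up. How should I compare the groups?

Your existing design is sufficient. A second implantation site matters when you ask whether a host factor affects growth generally, since an effect can appear at one site and vanish at another. Your question concerns the mammary gland itself, and that is where you measured.

Proceed with the standard analysis. Convert the readings to length × width²/2, take logs, and fit genotype, time and their interaction with a random effect for each animal. Report the growth-rate difference and final volume ratio, with confidence intervals, as your answer for the mammary gland.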